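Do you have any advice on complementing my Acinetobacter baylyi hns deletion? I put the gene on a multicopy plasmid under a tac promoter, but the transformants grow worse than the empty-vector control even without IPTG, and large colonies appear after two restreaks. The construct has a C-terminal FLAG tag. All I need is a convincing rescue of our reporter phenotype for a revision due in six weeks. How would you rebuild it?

I would put a single, untagged copy of hns under its own promoter at a neutral chromosomal site. Leaky tac expression from a multicopy plasmid is probably giving you toxic amounts of H-NS, and the large colonies are likely suppressors or plasmid mutants, so don't use them. Drop the FLAG too, since it sits beside the DNA-binding domain and could impair function.

Assuming you're in ADP1, natural transformation makes this quick. Take the gene with its whole upstream intergenic region (usually 300 to 500 bp is enough) and its terminator. Join it to a resistance marker and about 1 kb of homology on each side by overlap PCR or Gibson assembly, using a site your lab has already validated if possible. Build a marker-only version alongside. Dilute an overnight culture about 1:15 into 1 mL of LB, add 100 ng or more of product, shake at 30°C for three to six hours, and plate on selection. Check both junctions and sequence the insert.

Start from your earliest frozen deletion stock, since hns mutants can acquire suppressors of their own. Transform the wild-type reporter strain on the same day. If the deletion turns out to be poorly competent, you can then delete the native gene from the strain that already carries the second copy.

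For the figure, compare wild type, deletion, marker-only deletion and two or three independent complemented clones, in three biological replicates at matched growth phase. Allow two weeks for construction and one for assays, which leaves time for a second attempt.

If rescue fails, restore hns at its native locus. Success there points to polarity or poor ectopic expression, while failure suggests a secondary mutation and means remaking the deletion. A low-copy plasmid with the native promoter is a reasonable backup if you already have a suitable vector.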